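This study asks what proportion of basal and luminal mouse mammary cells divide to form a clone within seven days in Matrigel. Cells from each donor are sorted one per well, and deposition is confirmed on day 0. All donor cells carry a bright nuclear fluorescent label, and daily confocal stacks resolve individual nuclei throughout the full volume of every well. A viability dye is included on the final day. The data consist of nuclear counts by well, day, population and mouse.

Image-based scoring distorts a comparison when clones must reach a certain size to be noticed. A population making small clones then has productive wells recorded as empty, and replating all wells is needed to find its hidden progenitors. Here every donor nucleus is resolved throughout the well, so a two-cell clone is detected just as a large organoid is. The endpoint is division, which these images record directly. We will therefore score from the images without secondary culture.

1. We will include all wells confirmed to contain exactly one donor cell on day 0. Founders that later die will stay in the denominator, because they are part of the population seeded.

2. We will exclude wells only for technical failures, such as contamination or unusable stacks, and list those exclusions by population.

3. An analyst unaware of population identity will score a well positive if its founder gave rise to two or more cells by day 7. A random selection of automated counts will be checked by hand.

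4. For each mouse and population, we will calculate clone-forming frequency as positive wells divided by included wells.

5. We will calculate the basal minus luminal difference within each mouse and report its mean with a 95% confidence interval. The mouse is the unit of replication, since wells from one donor share a preparation.

6. We will report live cells per positive clone on day 7 separately, as medians and full distributions, so that the amount of growth remains distinct from how often it starts.

7. We will describe the outcome as the frequency of cells that divide under these culture conditions. It will not be presented as a measure of secondary colony-forming ability, and any stem cell claim would require transplantation.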